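Seeing a protein collect in the Golgi after overnight bafilomycin, a hasty reader would decide that it never travels to lysosomes. The drug is meant to stop lysosomal digestion, but the proton pump it inhibits also acidifies the Golgi, and the protein probably stalls there. Untreated cells can be delivering it to lysosomes all along. An inhibitor's unintended action can thus pass for evidence about the intended one.

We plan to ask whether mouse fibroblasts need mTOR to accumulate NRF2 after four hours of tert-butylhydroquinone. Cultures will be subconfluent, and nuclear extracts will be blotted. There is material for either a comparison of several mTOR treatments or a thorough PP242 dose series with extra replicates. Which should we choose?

A dose series rests everything on one molecule, and a side effect can be just as reproducible and dose-dependent as the advertised effect. PP242 takes bafilomycin's place, and missing NRF2 is the result open to misreading. If a second target supports induction, mTOR's importance will be exaggerated. Unlike the Golgi case, we have no identified second site to examine, so we must change the inhibitor.

Choose the comparison. In human HEK293T cells, PP242 can block induction that survives Torin1, rapamycin and starvation, which suggests an off-target action despite NRF2's short half-life. Findings vary between laboratories, and in fibroblasts this is only a suspicion. Test all four beside vehicle, with and without activator. Torin1, starting at 250 nM, matters most, because rapamycin spares much 4E-BP1 phosphorylation. Match it and PP242 on phospho-S6K and phospho-4E-BP1, and pursue an mTOR mechanism only if both block induction.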